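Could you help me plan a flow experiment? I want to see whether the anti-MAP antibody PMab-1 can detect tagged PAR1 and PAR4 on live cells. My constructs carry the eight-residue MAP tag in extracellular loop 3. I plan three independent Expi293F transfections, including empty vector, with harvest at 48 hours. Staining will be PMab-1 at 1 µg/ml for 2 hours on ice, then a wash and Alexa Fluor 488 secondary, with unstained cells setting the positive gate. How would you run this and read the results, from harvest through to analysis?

A loop insertion could impair folding and reduce surface delivery. To defeat detection, however, it would have to remove most surface receptor. Eight residues in an exposed loop are a modest change, and transient Expi293F expression usually leaves ample signal even after a severalfold loss. This mainly limits comparisons of brightness, since a dimmer construct could have lower expression or a less accessible tag.

Unstained cells measure only autofluorescence, so a gate set on them could count nonspecific antibody binding as positive. That background should be small at 1 µg/ml, and the planned empty-vector sample measures it directly when stained identically.

The experiment should work, with a positive population likely for both receptors. At 48 hours, check viability and collect the suspension cells at about 300 × g, without trypsin. Wash in cold PBS with 1% BSA and stain roughly 200,000 cells in 100 µl of PMab-1 for the planned 2 hours on ice, which suppresses internalisation. Wash twice, add Alexa Fluor 488 anti-rat IgG for 30 minutes on ice in the dark, wash again and add a viability dye. Acquire at least 10,000 live singlets at fixed settings. Set the initial gate on unstained cells, confirm that only about 1% of stained empty-vector cells enter it, and raise it if needed. Report percentage positive and median fluorescence for each transfection. A reproducible shift or bright tail above empty vector shows that PMab-1 detects the tagged receptor on live cells, although it does not establish normal signalling.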